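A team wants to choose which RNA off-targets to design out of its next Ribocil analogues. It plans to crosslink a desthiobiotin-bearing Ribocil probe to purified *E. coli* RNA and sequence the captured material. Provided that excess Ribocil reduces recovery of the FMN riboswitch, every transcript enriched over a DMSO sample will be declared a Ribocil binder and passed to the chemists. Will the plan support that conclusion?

Captured RNA is the sum of what the ligand recruits and what the probe would crosslink without any ligand. With pretagged Ribocil probes, the second contribution can be substantial.

DMSO contains no probe, so enrichment over DMSO includes both contributions. Competition at the riboswitch shows that the first exists for that RNA, but it says nothing about the other transcripts. The proposed list could therefore send the chemists after RNAs that Ribocil never binds.

It follows that the baseline must be a matched probe lacking Ribocil, at equal concentration. For each transcript, divide normalized recovery with the full probe by recovery with that control.

That ratio is still no guarantee with pretagging, which at 100 µM without rRNA depletion can miss the real target, possibly through background or low read coverage. The capture procedure should change too. Crosslink a diazirine-alkyne probe, precipitate, click on desthiobiotin, precipitate again and capture. Together these steps raise RT-qPCR selectivity two- to threefold, leaving some background. The team should build its list from that workflow and its ligand-free baseline.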